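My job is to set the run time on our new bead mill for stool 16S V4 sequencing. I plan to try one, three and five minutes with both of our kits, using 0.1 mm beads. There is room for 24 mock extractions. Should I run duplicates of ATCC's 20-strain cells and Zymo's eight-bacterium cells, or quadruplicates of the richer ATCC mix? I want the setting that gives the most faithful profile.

Either way, I'll be turning a dial until the output matches a stated value. That assumes the reference would read as stated if the method were right. If it has an offset of its own, I'll choose whichever setting best cancels the offset, and carry that compensation into real samples that never needed it. Extra replicates would only make me surer of the wrong setting.

The ATCC cells are a real risk here. They can give over 30% Bacillus against a nominal 6%, with methods that behave well elsewhere. From cell walls I'd have guessed too little Bacillus, so I can't reason my way to this, and the cause is unknown. My lot may differ. If it doesn't, my score will reward whatever yields the least Bacillus, and that could be a setting which leaves tough gut organisms unbroken.

So it's duplicates of both mocks, with blanks. I'll multiply each cell fraction by its 16S copy number, divide by the sum, and tabulate observed-to-expected ratios by genus. If both kits distort ATCC severely and alike across the times, yet can bring Zymo within about threefold, I'll record the ATCC result and choose the time on Zymo. I won't adjust lysis to bring Bacillus down to 6%.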